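Blending two gels of equal stiffness does not guarantee a blend of that stiffness. This matters when you mix collagen with basement membrane extract, such as Matrigel, to vary the ligands that cells meet. If you match only the pure gels, you risk crediting composition with an effect of stiffness.

When dilute oligomeric collagen, a naturally crosslinked form, is mixed by volume with Matrigel of similar stiffness, blends with 50% or 75% Matrigel are softer than pure collagen. Their fibrils also look fewer and shorter. At 25% Matrigel, the dense, branched network remains and there is no clear softening, although the evidence is too thin to exclude a modest drop.

The cause is unsettled. Matrigel may disrupt connections between fibrils, or dilution alone may explain the softening, since mixing lowers the concentration of both components.

Whichever is right, measure the storage modulus, G′, of both pure gels and every intended blend, starting with 50:50. Use one extract lot, because lots vary. A workable method is to polymerise each sample on the rheometer for 30 minutes and read G′ at 1 Hz and 1% strain, in triplicate. Match the gelling temperature of your cultures, normally 37 °C. Decide beforehand how large a difference your experiment can tolerate, because a non-significant difference does not establish a match.

Calculate the final concentrations too. A 0.9 mg/mL collagen stock falls to about 0.68, 0.45 and 0.23 mg/mL at 25%, 50% and 75% extract. Inspect fibril length and branching by confocal reflection microscopy. If you need to know what the extract does beyond diluting the collagen, compare each blend with collagen diluted equally in buffer.

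If a blend is too soft, the first thing to try is a stronger collagen stock that holds the final collagen concentration constant. The extract is still diluted and a match is not assured, so measure again.

The softening is known for one formulation: 0.9 mg/mL pig skin oligomeric collagen with undiluted growth factor reduced Matrigel, each near 100 Pa alone. Whether the pattern holds with conventional collagen such as rat tail, with stronger stocks or with other extracts is not established. Check whatever formulation you use, including at 25% extract.

Treat blends as matched in stiffness only when their measured G′ agrees within your margin, remembering that fibril structure may still differ. Otherwise, reformulate and remeasure, or report stiffness as a confound in any comparison of cell behaviour.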